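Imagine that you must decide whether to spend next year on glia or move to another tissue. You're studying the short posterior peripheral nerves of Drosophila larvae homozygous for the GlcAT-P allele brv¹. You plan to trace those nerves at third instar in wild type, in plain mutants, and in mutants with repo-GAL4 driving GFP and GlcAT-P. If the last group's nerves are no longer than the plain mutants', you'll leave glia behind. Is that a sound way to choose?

Look at what else you put into that last group. In brv¹ larvae, a single repo-GAL4 chromosome can cost the posterior-most nerves nearly half their length. Your transgene may be starting from far behind the plain mutant. It could win back a good deal of nerve, finish level, and be written off.

So breed the animal that shows you the real starting line. It is a homozygous mutant with one copy of the same driver chromosome and the same GFP reporter, lacking only UAS-GlcAT-P. Call its mean nerve length D, the rescue group's R, and wild type's W. Longer is better here, so your effect is R − D, and your fraction rescued is (R − D)/(W − D). Put a confidence interval on that difference. Whether this driver really conceals a partial rescue is an open question, and this comparison is how you would find out.

Now choose. If the interval rules out any worthwhile gain, give another tissue priority. If it spans both zero and a worthwhile gain, trace more larvae. If it shows a clear gain, keep glia in next year's plans.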